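An entry requirement modelled on typical specimens can exclude a whole class of real ones. Food microbiologists, for example, track *Listeria innocua* by cutting its DNA with two enzymes and comparing fragment patterns. Some clones give no pattern with one enzyme, possibly because methylation protects their DNA. Demanding both patterns erases these clones, even when they are a factory's dominant residents. Because failure follows the type of specimen, further sampling cannot correct it.

Consider a case from genomics.

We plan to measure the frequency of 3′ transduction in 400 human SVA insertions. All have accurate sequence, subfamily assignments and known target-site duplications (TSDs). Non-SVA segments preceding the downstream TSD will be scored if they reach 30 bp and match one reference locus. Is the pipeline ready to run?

It too imposes requirements that a true case need not meet, so its errors will gather in particular classes. Short and multiply mapping segments correspond to the uncut clones, and dropping them will lower the measured frequency. Unlike a reproducible failure to cut, however, failure to map is no identifying mark. These segments need positive evidence of origin.

The pipeline therefore needs changing. Real SVA transductions go down to about 9 bp, often consisting of the source element's TSD. Remove the floor, disregarding only poly(A) and isolated tail substitutions. Narrow the candidate parents by subfamily and shared variants, and accept a short segment when it matches the bases directly after a parent's tail. Where a longer segment has several hits, set aside probable sibling copies, recognisable by a following poly(A) tail or by enclosure with an SVA in one TSD pair. Report the frequency with and without the short calls.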